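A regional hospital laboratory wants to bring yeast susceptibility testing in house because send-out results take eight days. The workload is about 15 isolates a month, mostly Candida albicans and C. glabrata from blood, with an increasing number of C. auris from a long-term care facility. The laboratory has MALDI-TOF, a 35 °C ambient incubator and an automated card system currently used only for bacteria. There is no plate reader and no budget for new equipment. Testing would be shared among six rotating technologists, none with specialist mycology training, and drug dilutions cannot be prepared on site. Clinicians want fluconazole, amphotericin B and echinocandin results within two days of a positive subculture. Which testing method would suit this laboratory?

I would use a commercial colorimetric microdilution panel such as Sensititre YeastOne. The plates come predosed with all the requested drugs, incubate in your 35 °C incubator and are read by eye at 24 hours. The blue to pink change suits rotating staff, especially with reference photographs and a second reader.

Yeast cards for your automated system would be easier, but have limitations for C. auris and, on some versions, C. glabrata with fluconazole. Gradient strips are a cheaper fallback, although trailing makes them harder to read.

Verify with about 30 characterised isolates, including C. auris, and run C. parapsilosis ATCC 22019 and C. krusei ATCC 6258 as controls. Rely on micafungin or anidulafungin, since caspofungin is unreliable, and refer amphotericin B resistant C. auris for confirmation because the panel can overcall it.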